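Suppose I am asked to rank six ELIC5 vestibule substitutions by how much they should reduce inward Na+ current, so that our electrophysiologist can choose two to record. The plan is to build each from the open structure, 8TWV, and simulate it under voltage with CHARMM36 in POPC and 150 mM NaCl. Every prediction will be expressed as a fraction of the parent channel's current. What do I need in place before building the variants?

I should let the parent protein relax first, and only then restrain it for voltage runs. My instinct would be to pin the backbone to 8TWV, but that gives about fourfold too little inward conductance alongside a correct outward value. I would be ranking substitutions against a current that is already artificially suppressed.

So I'll hold the backbone at 5 kcal/mol/Å² for 5 ns, release it over 20 ns and equilibrate for 25 ns. The essential stage comes next: four replicates of about 1 µs with no backbone restraints or voltage, keeping the agonist bound at 0.25 kcal/mol/Å². Once the RMSD plateaus, I'll pick at least two still-open snapshots. Each gets restrained to its own backbone coordinates at 5 kcal/mol/Å² for three 150 ns runs at each of 0, ±100 and ±250 mV.

I expect inward conductance near the recorded value and an outward-to-inward ratio cut by more than half, with outward conductance now roughly three-quarters too high. My ranking needs a sound inward baseline, so I'll build the variants from the relaxed snapshots.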